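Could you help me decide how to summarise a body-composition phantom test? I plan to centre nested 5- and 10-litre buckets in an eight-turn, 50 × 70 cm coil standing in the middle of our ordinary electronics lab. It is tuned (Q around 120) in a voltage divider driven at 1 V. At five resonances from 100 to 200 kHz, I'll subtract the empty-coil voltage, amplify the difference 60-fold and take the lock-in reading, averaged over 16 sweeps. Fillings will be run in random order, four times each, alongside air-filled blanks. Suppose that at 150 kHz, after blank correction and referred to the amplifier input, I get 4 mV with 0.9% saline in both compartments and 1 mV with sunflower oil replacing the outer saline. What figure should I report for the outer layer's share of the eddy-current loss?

Let's follow the energy from coil to readout. With the buckets coaxial with the coil, the field drives currents in circles around their axis. Those currents run parallel to the plastic walls, so the inner bucket hardly interrupts them. Oil carries essentially no current, and the saline screens almost nothing because its skin depth is about a metre. Swapping in oil therefore removes the outer loss and leaves the inner loss intact.

Next, that loss becomes a voltage. We'd expect very roughly 5 to 10 milliohms added to a coil resistance of around an ohm, giving millivolt changes. For such a small perturbation, the voltage change is proportional to the loss, so we don't square it. The gain cancels in the ratio, and 240 mV should be comfortably within the amplifier's range.

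Could something else enter along the way? A coil this large will pick up laboratory interference, but shifting our answer by five percentage points would take about 0.2 mV of error in the smaller reading. The lock-in rejects nearly everything away from its reference frequency, averaging reduces the remainder, and blanks remove steady coherent pickup. What survives would have to track the filling despite random ordering, which is unlikely.

The saline could also detune the coil through stray capacitance. However, we have roughly ten nanofarads of tuning capacitance, and a small shift at resonance appears mainly in quadrature, so the in-phase reading keeps it largely out of our loss figure.

Finally, we can check the geometry. At equal height, loss scales as radius to the fourth power, so a core holding half the volume contributes roughly a quarter, consistent with your readings.

We should report (4 − 1)/4, or about 75%, as the outer layer's share of the eddy-current loss at 150 kHz for this phantom geometry.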